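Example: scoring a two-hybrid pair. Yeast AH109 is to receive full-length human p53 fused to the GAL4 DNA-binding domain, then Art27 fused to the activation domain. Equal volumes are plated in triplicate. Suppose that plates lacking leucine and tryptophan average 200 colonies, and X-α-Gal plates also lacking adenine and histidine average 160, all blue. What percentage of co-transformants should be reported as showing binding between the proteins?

The bait is full-length p53, which carries a strong acidic transactivation domain in roughly its first 60 residues. That domain works in yeast. Once the GAL4 DNA-binding domain brings it to the reporter promoters, it can switch on transcription with no prey at all. This is why the familiar p53 positive-control bait lacks its N-terminus.

Could this be just a small background beneath a real signal? That would require the bait's own activity to be too weak to pass the selection. Adenine and histidine selection together can remove slight leakiness, but they will not hold back a strong activator. Blue colour is not independent confirmation either, because ADE2, HIS3 and MEL1 all respond to the same bait at GAL4 sites. Most cells expressing this fusion should therefore grow and turn blue whether or not Art27 binds.

The arithmetic gives 160/200, or 80%, but this is only the proportion of co-transformants that form colonies under reporter selection. The missing 20% could easily reflect poorer plating efficiency on the more stringent medium. Triplicate plates make the count more precise without revealing what activated the reporters.

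**No percentage should be reported as showing binding.** These plates neither demonstrate nor exclude an interaction.

To confirm the problem, plate the p53 bait with empty activation-domain vector, which should give a similar crop of blue colonies. Then rebuild the bait without its transactivation region, for example using residues 72–393, or swap the fusions so that Art27 is the bait and full-length p53 is the prey. The swap keeps the p53 N-terminus available in case Art27 binds there. In either design, check expression and test each fusion against the empty partner vector. Growth and blue colour that require both proteins would then support an interaction.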